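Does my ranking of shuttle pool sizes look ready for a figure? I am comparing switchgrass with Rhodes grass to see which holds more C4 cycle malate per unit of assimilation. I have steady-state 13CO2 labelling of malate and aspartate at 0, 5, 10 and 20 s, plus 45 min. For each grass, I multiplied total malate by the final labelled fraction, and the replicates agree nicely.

Your ranking could reflect differences in slowly labelled, non-photosynthetic malate, because even reproducible endpoints give only upper bounds. Aspartate is almost entirely photosynthetic, so use it to time the fast pool. For each species, regress percent unlabelled malate on percent unlabelled aspartate across individual 0–20 s samples. Subtract the intercept from 100 to get the active percentage, apply that to total malate, and divide by assimilation. This assumes both active pools label at similar speeds. Reports conflict and the correction is sometimes probably minor, so compare both rankings before plotting.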